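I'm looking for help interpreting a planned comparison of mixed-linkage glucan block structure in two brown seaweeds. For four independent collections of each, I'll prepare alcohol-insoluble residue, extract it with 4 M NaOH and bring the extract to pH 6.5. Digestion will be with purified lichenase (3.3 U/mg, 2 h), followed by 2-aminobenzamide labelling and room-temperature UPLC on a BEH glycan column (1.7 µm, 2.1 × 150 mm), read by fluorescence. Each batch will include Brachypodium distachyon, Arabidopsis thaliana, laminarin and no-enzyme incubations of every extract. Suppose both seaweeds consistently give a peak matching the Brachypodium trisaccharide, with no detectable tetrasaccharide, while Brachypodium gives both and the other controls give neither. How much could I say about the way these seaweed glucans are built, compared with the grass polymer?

Lichenase cuts the β-1,4 bond immediately following a β-1,3 linkage, so its products report block length. Trisaccharide alone suggests that the seaweed glucans consist of regularly repeated cellotriosyl blocks, while the grass mixes cellotriosyl and cellotetraosyl blocks.

That reading would fail if your peak were really cellotriose or maltotriose eluting at the same position. However, pre-existing oligomers would appear in the no-enzyme incubations. Purified lichenase does not appreciably digest cellulose or starch, and a contaminating activity should also have produced peaks from Arabidopsis. Brown algae also store laminarin instead of starch, and your laminarin control is blank. Meanwhile, the Brachypodium tetrasaccharide shows that you can release and detect the longer block.

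The straightforward interpretation therefore holds. In both seaweeds, the alkali-extracted, lichenase-digestible glucan is built essentially of three-glucose blocks, each with two β-1,4 bonds, joined by single β-1,3 linkages. Four-glucose blocks are absent or below your detection limit, making this a more regular polymer than the grass glucan.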